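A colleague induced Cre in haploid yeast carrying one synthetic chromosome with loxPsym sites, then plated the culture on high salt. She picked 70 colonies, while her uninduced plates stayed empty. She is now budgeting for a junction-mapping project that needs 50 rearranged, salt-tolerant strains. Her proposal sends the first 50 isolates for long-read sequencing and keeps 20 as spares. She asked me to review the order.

Recombination kills or slows cells, so induced cultures favor those that escape it. Empty uninduced plates cannot measure that background, and most of her isolates may be unrearranged. Evidence on the proportion is thin, so she should measure hers before ordering. She should test random isolates by PCR across loxPsym sites and sequence several negatives. The rearranged fraction is p + (1 − p)q, with p the PCR-positive fraction and q the fraction of sequenced negatives carrying rearrangements. To fill any shortfall, she should select simultaneously for salt tolerance and a heritable Cre-activated marker, then genotype again.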